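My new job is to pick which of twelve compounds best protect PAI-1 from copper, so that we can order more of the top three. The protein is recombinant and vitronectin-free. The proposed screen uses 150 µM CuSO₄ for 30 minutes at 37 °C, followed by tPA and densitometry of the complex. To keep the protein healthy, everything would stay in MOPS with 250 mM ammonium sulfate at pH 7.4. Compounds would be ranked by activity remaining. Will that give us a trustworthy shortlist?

A protector can only show itself if copper damages the unprotected sample, and in this buffer it will do little. At 250 mM ammonium sulfate, halving PAI-1 activity takes more than 1 mM copper. Useless compounds would look about as good as useful ones, and I would largely be ranking noise.

The screen therefore belongs in 50 mM MOPS with 100 mM ammonium sulfate, including whatever salt the protein brings. First I need a curve in that exact buffer, using 4 µM PAI-1 with zero and 5–1000 µM CuSO₄, each solution corrected to pH 7.4. I expect a midpoint around 150 µM after 30 minutes, but I will take the dose from my own data. About a quarter of the activity will go even without copper, so the reference must be incubated too.

Diluting the stock probably restores sensitivity, though I cannot assume it does so immediately. The pilot will check that, and if it stays flat I will look for carried-over chelators.

I will rank compounds only at low salt, once copper alone clearly reduces the complex band.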